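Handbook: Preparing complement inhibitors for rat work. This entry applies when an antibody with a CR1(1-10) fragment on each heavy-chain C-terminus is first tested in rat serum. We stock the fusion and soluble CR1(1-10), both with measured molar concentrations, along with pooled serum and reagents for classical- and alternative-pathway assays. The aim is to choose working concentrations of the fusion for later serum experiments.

Establish the fusion's potency separately for each pathway.

1. Titrate both proteins together at equal serum dilution, so the curves are comparable.
2. Divide monomer IC50 by fusion IC50, in moles of intact protein. In human serum, expect about two for the classical pathway but 6 to 12 for the alternative, probably because the paired units bind neighboring C3b molecules.
3. Extend the alternative-pathway series well downward, because simply halving monomer concentrations could miss the curve.
4. Choose working concentrations from your rat curves, since the human ratios may not transfer.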